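Pin down the wrong part of a model, and the movable parts bend to compensate. Fly geneticists measuring gene silencing may stipulate that two reporter copies make double the eye pigment. At some sites the true baseline is inexplicably higher, and real silencing disappears from the calculation.

Protein scientists may stipulate that a molecule is either wholly folded or wholly unfolded. Stabilising one loose helix then looks like a large global gain, probably because separate transitions overlap. One kind of mistake can thus hide an effect or inflate it.

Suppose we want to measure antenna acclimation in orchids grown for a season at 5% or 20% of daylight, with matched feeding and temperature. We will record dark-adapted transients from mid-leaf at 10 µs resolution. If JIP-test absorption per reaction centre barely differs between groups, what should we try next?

Our stipulation is that photosystem II units are isolated, and our movable part is absorption. Units that share excitation give a flatter early rise, and so a falsely small flux. Shaded orchids probably share more, which could conceal a larger antenna much as the false baseline conceals silencing.

Growth light can move connectivity enough to erase, invent or reverse a difference. The flies and proteins require extra measurements, whereas we can reanalyse. Take each trace at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm). Its curvature is C = (WE−W)/[VJ×W×(1−WE)], where W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50). Multiply its fluxes by 1 + C and repeat the statistics. Present both analyses, stating that any newly revealed difference rests on the connectivity model.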